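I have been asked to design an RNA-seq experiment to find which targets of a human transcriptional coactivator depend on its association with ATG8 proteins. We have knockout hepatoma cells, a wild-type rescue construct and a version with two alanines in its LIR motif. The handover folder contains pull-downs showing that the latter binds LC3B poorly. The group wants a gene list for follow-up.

LC3B is the only bait in that folder. The mutant could still bind most other paralogs and regulate its targets normally, so my gene list could miss the very genes we want.

Before ordering libraries, I will make a deletion from about −1 to +8, counting the core aromatic residue as 0 and sparing folded domains and localization signals. FLAG-tagged wild type, alanine mutant and deletion will each go against GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. I need efficient nuclear extraction, since binding might occur only there.

For each GFP capture, I will divide recovered FLAG by input FLAG and recovered bait, then compare with wild type. A mutant qualifies only if every wild-type interaction drops strongly and reproducibly while abundance, localization and turnover stay normal.

Then I can sequence rescues with both mutants, favoring the alanines if they qualify. Support for the deletion comes from one protein, and it could damage something else, so I will check chromatin recruitment and retest key genes after depleting paralogs individually.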